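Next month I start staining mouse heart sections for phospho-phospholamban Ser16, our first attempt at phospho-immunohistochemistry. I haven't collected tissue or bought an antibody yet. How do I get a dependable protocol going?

Start by making positive and negative control hearts, because Ser16 phosphorylation changes within minutes and collection matters more than staining. With your animal protocol's approval, give two or three mice isoproterenol (about 1 mg/kg intraperitoneally, five minutes before collection) and another group propranolol (about 10 mg/kg, 30 minutes before). Keep handling and anaesthesia identical.

Excise quickly, snap-freeze the apex for a confirmatory western, and put 2 mm slices straight into cold 4% paraformaldehyde. Fix for 24 hours, embed in paraffin and cut at 5 µm.

Buy a rabbit antibody to avoid mouse-on-mouse background, choosing one specific for pSer16 rather than dual Ser16/Thr17, with published staining images. Badrilla is an established source. Get a total phospholamban antibody for adjacent sections too.

For the first run, compare citrate pH 6 and Tris-EDTA pH 9 retrieval, for 20 minutes at 95°C. Block with 5% goat serum in TBS, and try the primary at 1:100, 1:400 and 1:1,600 overnight at 4°C. Peroxide quenching followed by polymer HRP and DAB sidesteps cardiac autofluorescence.

Keep whichever condition best separates your controls, then confirm that lambda phosphatase pretreatment removes the signal and a no-primary section is blank. If paraffin staining stays weak, try briefly fixed cryosections. Embedding both controls in one block makes them easy to include in every run.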